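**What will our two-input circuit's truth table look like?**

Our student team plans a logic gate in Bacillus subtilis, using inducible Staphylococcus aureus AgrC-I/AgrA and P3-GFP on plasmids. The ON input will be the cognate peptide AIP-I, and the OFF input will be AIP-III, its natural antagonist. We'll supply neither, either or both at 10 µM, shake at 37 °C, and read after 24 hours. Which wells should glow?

**Best answer**

You've taken a part from one organism and brought its specification along to another. What a receptor does with an input can depend on the cell around it, so even the labels ON and OFF need to be measured again.

Going by S. aureus, you'd predict a dark baseline and a dark AIP-III well. In Bacillus, expect both to glow. Inducing the two proteins raises fluorescence considerably without any peptide, mostly through basal AgrA activity, and AIP-I may only double it. AIP-III alone gives roughly 70% of that increase. Membrane composition might be involved, but the cause is unknown. The well with both peptides will probably be bright too, though you'll need to measure it. You could spend weeks hunting for a cloning error in a correctly assembled gate.

Neither a peptide's native direction nor its native effect size is a safe design value in this host. Before building further, compare uninduced cells, induced cells with vehicle, and induced cells with saturating AIP-I, using blank-corrected fluorescence per OD600. If the baseline is high, check an AgrA-only strain and try less inducer, rechecking growth and inhibitor responses. For the OFF input, try AIP-II, which takes this receiver below vehicle when added alone. Titrate it against a fixed dose of AIP-I, and choose your input concentrations from that curve.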